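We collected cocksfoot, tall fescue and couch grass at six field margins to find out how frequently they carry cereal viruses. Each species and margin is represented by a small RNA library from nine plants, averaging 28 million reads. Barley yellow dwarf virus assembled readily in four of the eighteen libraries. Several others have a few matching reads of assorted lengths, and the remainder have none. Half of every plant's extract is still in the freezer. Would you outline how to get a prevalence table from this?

The table will have to come from your frozen extracts. So far, you know that four pools each contain at least one infected plant. Any of the other fourteen could be mostly or wholly infected, since read yield depends on the host's silencing response as well as virus abundance. One ninth of a strong library's signal is not a minimum that every infected plant supplies.

First, compile candidates from all assemblies and previous surveys nearby, updating your database with newly described viruses from the region.

Second, align every library to every candidate. Tabulate contigs, genome coverage and reads per million, which is mapped reads over total reads, times one million. Flag a virus when two of three conditions hold: it has a contig, exceeds 200 reads per million, or exceeds 60% coverage. Do not use this rule to exclude pools.

Third, and above all, assay all eighteen pools for every candidate by RT-PCR. Compare primers with your contigs beforehand so that local variants amplify.

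Fourth, verify the results with positive and negative controls and product sequencing, because grass sequences can produce convincing bands. Check surprising positives by extracting again, recollecting tissue if necessary.

Fifth, test the nine individuals behind each RT-PCR-positive pool. Enter prevalence as x/n, where x plants are positive among n tested. In R, binom.test(x, n) gives an exact 95% interval. Label pools negative by RT-PCR as such, and give any pool with only a negative sequencing result an undetermined count, with no interval.

Finally, plot read lengths where the assays disagree. Plentiful reads of 21–22 nucleotides across the genome support active silencing. Sparse reads of mixed lengths like yours, or a peak at 24, can also come from infected pools.

Weak silencing in persistent infections is a possible but unproven explanation for such misses. Their frequency is poorly known, so show both assays side by side in your table.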